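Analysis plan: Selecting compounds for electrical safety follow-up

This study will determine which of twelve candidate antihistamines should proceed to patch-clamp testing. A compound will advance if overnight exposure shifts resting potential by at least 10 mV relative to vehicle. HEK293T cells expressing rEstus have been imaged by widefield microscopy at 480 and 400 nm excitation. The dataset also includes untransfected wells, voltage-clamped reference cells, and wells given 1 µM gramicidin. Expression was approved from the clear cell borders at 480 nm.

The usual first move would be to segment entire cells, subtract the untransfected signal, and take the ratio. That could advance the wrong compounds. Clear borders at 480 nm can coexist with voltage-insensitive internal sensor that is conspicuous only at 400 nm and is absent from untransfected wells. An excess of about a tenth in F400 mimics nearly the full 10 mV criterion. A drug that merely alters sensor trafficking could thus appear to depolarize cells, and calibration on entire cells would compensate only for the reference cells' average contamination.

All decisions will therefore rest on plasma membrane pixels.

1. Frames from approximately the first second of illumination will be omitted.
2. A peripheral mask, no wider than the visible border, will be drawn on each 480 nm image.
3. Every mask will be inspected over its 400 nm partner. Segments adjoining internal puncta or lacking clear membrane localization will be removed.
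4. The surviving pixels will supply both means in R = (F480 − B480)/(F400 − B400), where B is background. B400 will receive particular attention because autofluorescence competes with the weak signal.
5. Reference cells, matched for masking, optics, and buffered extracellular pH, will be fitted with R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].
6. Voltages will follow from V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], with near-plateau values flagged as uncertain.
7. Well averages will be compared with vehicle to apply the advancement criterion.

Because the masking rule has only qualitative support, three checks will precede selection. Mask width will be varied and reduced wherever extra interior depresses R. Reference curves must agree closely between cells. Gramicidin-treated cells should gather near 0 mV, and markedly positive ones will be reexamined for internal fluorescence at 400 nm.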